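Slow brain waves can tell you which cortical layer an electrode has reached, because they flip polarity at a characteristic depth. In anaesthetised two-week-old rats, however, immature synaptic currents put the flip much deeper, and the adult landmark misleads you.

Chemists timing DNA strand exchange meet a similar problem. Build the target partly from PNA, a synthetic relative, and all-DNA rules overestimate speed roughly tenfold or more, probably in part because stronger pairs must break. Each rule silently keeps a property of its original material.

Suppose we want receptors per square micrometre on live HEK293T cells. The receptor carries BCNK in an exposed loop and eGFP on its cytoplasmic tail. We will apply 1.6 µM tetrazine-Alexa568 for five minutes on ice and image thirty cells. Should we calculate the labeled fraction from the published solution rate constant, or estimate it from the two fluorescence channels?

The solution constant is our adult landmark, and the cell surface is the unfamiliar material. Expect the calculation to make cells look too much like a test tube. It predicts half to complete labeling, yet cells can give a burst of one or two minutes and then a crawl, ending near 20%. We would undercount 2.5- to 5-fold. The reason is unproven, and labs disagree, so check your own cells.

Use the two channels. Warming or waiting adds little, and more dye can harm cells. Measure each fluorophore's brightness by fluorescence correlation spectroscopy, first reacting the dye with excess BCNK. Within one membrane mask, divide mean counts by dwell time and brightness. Divide the eGFP number by 0.8 for dark molecules, and take dye over eGFP as your labeled fraction.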